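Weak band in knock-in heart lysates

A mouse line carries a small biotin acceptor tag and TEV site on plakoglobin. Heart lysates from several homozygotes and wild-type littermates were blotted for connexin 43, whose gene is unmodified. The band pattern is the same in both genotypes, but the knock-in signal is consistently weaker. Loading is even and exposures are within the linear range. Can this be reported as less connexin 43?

Yes. A small tag can smear the band of the protein carrying it and make a normal amount appear reduced. When that protein is being measured, both genotypes should be run with and without protease and compared after cleavage. Here, however, the tag is on plakoglobin. Connexin 43 is untagged in every animal, so digestion would remove nothing from it. Quantify its full band region as usual, normalize to loading, and divide the knock-in mean by the wild-type mean. Report the reduction with a confidence interval across animals.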